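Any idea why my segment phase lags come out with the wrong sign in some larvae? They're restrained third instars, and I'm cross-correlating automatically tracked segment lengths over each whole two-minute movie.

My best bet is that those larvae are making backward waves. Restrained animals often switch direction, and a whole-movie correlation takes its sign from whichever direction dominates. Plot segment length as a heat map of segment against time for one normal and one odd larva, and compare with the videos. Forward waves run from tail to head, so reversals appear as stripes with the opposite slope. If you see them, detect individual waves, classify their direction and analyse the two kinds separately, dropping pauses and struggling. Divide each delay by that cycle's period to get phase. Also check whether your restraint squeezes the thorax in those larvae. A snug tie there induces bouts of backward waves, and other restraints might do the same.

If the heat map and video disagree on direction, the tracker has probably swapped head and tail. Overlay the segment labels, check them against the dark mouth hooks, and set the head end manually for each movie.

If the waves run forward and the labels are right, the correlation may be picking a peak from the neighbouring cycle. Detrend the traces, compare adjacent segments and limit the search to less than half a period either way. Should that stay noisy, use the time at which each segment reaches half its contraction instead.

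Before rerunning everything, feed the code a trace and a delayed copy to confirm its sign convention. You should be able to fix all of these with the movies you already have.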